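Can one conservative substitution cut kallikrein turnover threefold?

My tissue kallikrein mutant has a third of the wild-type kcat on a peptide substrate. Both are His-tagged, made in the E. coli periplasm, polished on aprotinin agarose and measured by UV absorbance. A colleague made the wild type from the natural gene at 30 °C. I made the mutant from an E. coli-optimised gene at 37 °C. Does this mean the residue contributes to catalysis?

Best answer: Numbers like these can arise when different codons and growth temperatures yield enzyme of different quality, probably through folding. Weakly active molecules may stick to aprotinin and still absorb UV, so even identical proteins can differ severalfold in apparent kcat.

You therefore cannot blame the residue yet. Mutate just that codon in your colleague's plasmid, express both at 30 °C, and compare several separate, identically purified batches. The effect has not been widely tested, but making wild type by both routes would reveal whether kallikrein shows it.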